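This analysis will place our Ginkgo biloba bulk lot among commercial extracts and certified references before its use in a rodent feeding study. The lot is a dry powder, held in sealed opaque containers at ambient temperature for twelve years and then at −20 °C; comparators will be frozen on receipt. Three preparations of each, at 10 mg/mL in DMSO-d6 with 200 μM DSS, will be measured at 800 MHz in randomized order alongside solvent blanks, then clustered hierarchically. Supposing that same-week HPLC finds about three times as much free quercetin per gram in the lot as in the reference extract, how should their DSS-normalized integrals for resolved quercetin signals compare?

I'll first check whether the amounts suit the measurement. If the reference contains, as a rough assumption, 0.1 to 0.5% free quercetin, then 10 mg/mL gives about 30 to 170 µM, and the lot about 100 to 500 µM. Both are far below quercetin's solubility in DMSO and measurable at 800 MHz with adequate scans. DSS supplies 1.8 mM of methyl protons, so a one-proton signal would be roughly 0.02 to 0.09 of its integral in the reference. Nothing runs out or strains the dynamic range.

Twelve years at ambient temperature makes me wonder about degradation, particularly glycosides hydrolysing to free quercetin. That should be slow in a dry, sealed, dark powder. More decisively, both instruments measure the powder as it is now, so any past conversion is already in the HPLC result. To separate the two answers, the content would have to change substantially within a week, whereas even an excess accumulated entirely over twelve years averages under 0.2% of that excess per week, before freezing slows it further.

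I also consider relaxation. DSS and quercetin's aromatic protons recover over seconds, at different rates, so rapid pulsing could bias absolute concentrations by tens of percent. With the same solvent, loading and acquisition, however, that factor is nearly identical in both samples and cancels when I compare the same resonance. I would use a resolved carbon-bound aromatic proton, since hydroxyl signals can vary with water content and exchange.

I expect the lot's DSS-normalized quercetin integrals to be about three times the reference's, within integration and HPLC error. That would confirm more free quercetin in the material to be fed, whether it arose during manufacture or storage.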